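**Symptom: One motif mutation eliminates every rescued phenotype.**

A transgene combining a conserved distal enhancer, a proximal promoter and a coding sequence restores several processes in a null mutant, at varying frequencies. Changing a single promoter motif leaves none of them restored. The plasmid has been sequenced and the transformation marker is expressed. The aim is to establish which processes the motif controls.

**Possible cause:** The motif may serve every process, but an enhancer cut close to its core can give the same result. A barely sufficient construct depends on inputs that a fuller one can spare, and passing a yes-or-no rescue test does not exclude this.

**Remedy:**

1. Reclone the enhancer as several kilobases, with native DNA on both sides. About 5 kb is appropriate for Lotus NIN. Do this even if a short fragment works in a related species.
2. Test both lengths with the intact promoter, recording the proportion of transformants rescued for each process.
3. Repeat the mutation at both lengths, and base further mutations on the fragment nearest wild type across all outcomes.

**Interpretation:** Any process that returns with the longer fragment does not strictly need the motif. A process that remains absent needs it in that transgene, but may be less dependent at the native locus. Edit the endogenous site to find out.

**Limits:** Support for this remedy comes from one plant locus, so establish a suitable length for your own gene.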